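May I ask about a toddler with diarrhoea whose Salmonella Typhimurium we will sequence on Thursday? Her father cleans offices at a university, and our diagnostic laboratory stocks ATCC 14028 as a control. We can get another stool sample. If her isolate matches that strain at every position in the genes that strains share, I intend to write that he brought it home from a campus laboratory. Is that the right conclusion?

Have the new sample cultured and sequenced somewhere that doesn't keep ATCC 14028. Regrowth would show that she carries it, though not where she caught it. Isolates of this lineage from patients with no known laboratory connection often match stocks perfectly, so the match cannot implicate her father.

Check whether your bench handled the control with her specimen, and ask about food, animals, laboratories and biological waste. Look for acquired genes too, since an engineered transposon would indicate laboratory origin. For now, record a provisional case and leave the source unassigned.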